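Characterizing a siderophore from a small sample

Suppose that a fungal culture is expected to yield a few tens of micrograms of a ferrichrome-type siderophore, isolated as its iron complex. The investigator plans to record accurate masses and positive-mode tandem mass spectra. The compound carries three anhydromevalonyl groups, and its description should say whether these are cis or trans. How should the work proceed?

Fragment the compound without its iron. The iron complexes do not appear to reveal geometry, and NMR needs about a milligram. Iron-free desferrirubin (trans), however, loses an internal hydroxyornithine while retaining all three acyl groups, whereas desferrirhodin (cis) mainly sheds acyl groups. The reason is unsettled.

If the siderophore family is in doubt, first hold a portion at pH 12 for one hour at room temperature, then overnight at 4 °C. Survival argues against an ester-linked compound, which might also lose hydroxyornithine.

To remove the iron, treat the aqueous complex with 8-hydroxyquinoline at 60 °C for 30 minutes. Extract five times with chloroform and purify the aqueous phase by C18 HPLC. Recovery is not established, so begin with part of the sample.

Select the iron-free [M+H]⁺ ion with a 1.5 m/z window and record fragments at a resolving power of 100,000. Average ion-trap collision-induced dissociation spectra at 35% relative energy with collision-cell (HCD) spectra across 5–75%. Run desferrirubin and desferrirhodin identically.

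Subtract each fragment mass from the precursor mass. A strong loss of 130.074 Da is hydroxyornithine and indicates trans. Do not confuse it with 130.063 Da, an acyl group plus water. A sparse spectrum of successive 112.052 Da acyl losses, with little hydroxyornithine loss, suggests cis. Acyl loss alone decides nothing, since both isomers show it.

The pattern is known on one instrument for this pair and for trans epichloënin A. It is not established for other cis compounds, mixed-geometry molecules, isomer mixtures, other acyl groups or families, or doubly charged or negative ions. Trans analogs lacking N-hydroxyl groups could be mistaken for cis.

If the standards differ clearly and the unknown matches one, report that geometry as provisional, without claiming that all three chains must share it. Otherwise, leave it unassigned and purify enough for NMR.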